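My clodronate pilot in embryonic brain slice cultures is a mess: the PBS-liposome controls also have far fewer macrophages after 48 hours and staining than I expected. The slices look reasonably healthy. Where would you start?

I'd first suspect that macrophages are washing off, since those on ventricular and meningeal surfaces detach easily during feeding and staining. Decline in culture comes next, then toxicity from the liposomes themselves.

Compare littermate slices fixed immediately, cultured untreated for 48 hours, and given PBS liposomes, staining them together. Image a few live with fluorescent isolectin B4, which also labels vessels, and again after staining.

If cells vanish during processing, fix on the insert in 4% PFA for an hour before rinsing. Even gentle washes can strip the ventricular surface, so if you count there, try covering slices with 2 to 3% low-melting agarose before staining, checking retention against your live images. If untreated slices lose them in culture, check the membrane for emigrated cells and try 20 to 50 ng/ml CSF1. If only liposome slices suffer, try a fivefold lower dose and a fresh, never frozen vial. Resume clodronate once the controls hold steady.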